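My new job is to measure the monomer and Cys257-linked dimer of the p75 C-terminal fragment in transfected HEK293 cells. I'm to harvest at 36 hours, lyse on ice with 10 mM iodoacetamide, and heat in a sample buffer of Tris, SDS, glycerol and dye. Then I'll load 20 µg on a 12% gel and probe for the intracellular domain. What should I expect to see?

Reading that recipe again, I see nothing that breaks disulfides. Presumably this is to save the dimer, but it also means trusting the sample to come apart without that help. When proteins separate incompletely, they travel as assemblies of many sizes, draining signal from their proper positions.

So although I'd like monomer at 25–30 kDa and dimer near 50 kDa, I may well get a heavy smear and very little monomer. This fragment can do that, probably because it becomes trapped in aggregates, and I can't count on iodoacetamide to prevent it. Dividing by a depleted monomer band could exaggerate dimerisation by an amount I couldn't estimate.

What I couldn't have guessed is that this transmembrane dimer tolerates enough β-mercaptoethanol to clear the smear. I'll add 1%, about 140 mM, rather than the standard 5%, and give all tubes equal heating and time in buffer. Since the dose rests on one group's experience, I'll first split a lysate across 0%, 1% and 5%, skipping lanes because reductant diffuses. The middle condition should show both bands against a cleaner background.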